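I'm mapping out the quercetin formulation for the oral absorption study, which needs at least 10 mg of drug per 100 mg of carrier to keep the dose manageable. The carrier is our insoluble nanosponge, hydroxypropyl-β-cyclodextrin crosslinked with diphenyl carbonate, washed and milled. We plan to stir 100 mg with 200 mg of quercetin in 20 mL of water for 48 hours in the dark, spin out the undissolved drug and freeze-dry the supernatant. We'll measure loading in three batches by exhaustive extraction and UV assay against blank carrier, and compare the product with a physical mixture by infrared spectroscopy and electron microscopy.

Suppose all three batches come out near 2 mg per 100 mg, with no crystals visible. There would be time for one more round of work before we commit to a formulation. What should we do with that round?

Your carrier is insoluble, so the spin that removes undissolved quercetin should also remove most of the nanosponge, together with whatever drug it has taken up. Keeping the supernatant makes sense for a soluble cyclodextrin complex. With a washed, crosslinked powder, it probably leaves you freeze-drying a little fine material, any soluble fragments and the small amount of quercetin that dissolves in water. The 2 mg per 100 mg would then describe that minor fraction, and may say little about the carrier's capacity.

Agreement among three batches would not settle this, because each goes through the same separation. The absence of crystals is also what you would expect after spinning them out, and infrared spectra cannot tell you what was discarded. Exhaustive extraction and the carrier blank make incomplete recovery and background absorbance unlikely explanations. But would the discarded carrier be much better loaded? Only dissolved quercetin can enter the network, and water holds just a few micrograms per milliliter, however much powder you add. Water favors binding in the cavities, but such a dilute solution may leave most of the network empty. Changing which fraction you collect could therefore still leave you short. Ethanol supplies hundreds of times more dissolved drug, which may outweigh its weaker cavity binding.

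I would spend the round on the same nanosponge in absolute ethanol, first checking that a pinch stays a filterable powder. Dissolve quercetin completely, as near its solubility limit as practical, add carrier at 5 mg/mL and stir for 48 hours in the dark. Filter off the solid, dry it for about three days at 25°C and repeat your assay on three batches.

Extraction will also count drug dried onto the surface, so keep the comparison with a physical mixture of the same composition. Commit if you reach 10 mg per 100 mg of carrier without crystals.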